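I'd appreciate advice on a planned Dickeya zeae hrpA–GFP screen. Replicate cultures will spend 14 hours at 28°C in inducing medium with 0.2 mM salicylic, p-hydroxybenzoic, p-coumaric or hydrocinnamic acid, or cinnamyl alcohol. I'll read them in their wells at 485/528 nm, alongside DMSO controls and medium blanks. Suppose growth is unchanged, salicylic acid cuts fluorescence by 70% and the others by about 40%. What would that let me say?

Reading GFP in whole wells works well in ordinary E. coli cultures because the medium is optically quiet and each cell's GFP matures and stays bright. The question is whether your treatments upset those conditions in Dickeya.

The compounds could absorb or emit light, but these small aromatics absorb in the ultraviolet, well away from 485 and 528 nm. At 0.2 mM they could not plausibly hide 40% of the signal. That would require substantial coloured products or bacterial pigment, which you should notice in the wells.

GFP also dims when the cytoplasm acidifies, and four of your compounds are weak acids, which matters more if your inducing medium is acidic. However, losing 40–70% of the fluorescence would need a substantial, sustained pH drop, which should also slow growth. Your dose is low, growth is unchanged, and cinnamyl alcohol gives a similar reduction without being an acid. Unchanged growth likewise argues against fewer cells or a broad failure of protein synthesis.

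You could reasonably say that all five compounds reduce hrpA reporter expression at 0.2 mM without measurably affecting growth, with salicylic acid the strongest at that dose. Report blank-subtracted fluorescence per unit of cell density relative to DMSO. The likeliest reading is reduced hrpA promoter activity, making them candidate inhibitors of type III secretion gene expression. Measuring native hrpA RNA and testing a constitutive GFP strain would confirm that reading, while claims about secretion itself, virulence or a molecular target would need their own assays.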